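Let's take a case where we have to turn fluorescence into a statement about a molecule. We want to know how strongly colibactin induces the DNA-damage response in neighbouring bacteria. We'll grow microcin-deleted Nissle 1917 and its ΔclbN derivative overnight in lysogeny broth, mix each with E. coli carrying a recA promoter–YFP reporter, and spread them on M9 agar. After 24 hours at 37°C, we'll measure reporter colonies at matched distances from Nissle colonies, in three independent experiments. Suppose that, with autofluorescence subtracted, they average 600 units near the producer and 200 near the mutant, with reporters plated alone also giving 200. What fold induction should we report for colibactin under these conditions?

The detail to notice is that reporters beside the ΔclbN mutant give 200 units, exactly as they do alone. A neighbouring Nissle colony, with its nutrient consumption, waste products and ordinary share of dead cells, therefore adds nothing measurable to the signal. The increase appears only when the colibactin pathway is intact.

We might wonder whether producers lyse more often than the mutant, so that our reporters are responding to spilled cell contents. For that to explain the result, producers would have to lyse substantially more, and the released material would have to damage DNA or stall replication inside intact cells some distance away. Neither is likely. Producers carry the resistance protein ClbS, which limits damage to themselves. More importantly, the recA promoter responds when single-stranded DNA within the reporter activates RecA and triggers cleavage of LexA, and ordinary proteins, nucleic acids and metabolites outside the cell do not readily cause that. The obvious other antibacterial agents, Nissle's microcins, have been deleted from both strains. The mutant colonies also contain dying cells after 24 hours, yet give no hint of induction. If lysis released some colibactin itself, the response would still be due to colibactin. We have no good reason to discount the signal.

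The calculation is then simple. Autofluorescence has already been removed and distances are matched, so we divide the producer value by the mutant value, giving 600/200 = 3. We do not subtract the 200 units first, since they represent real basal promoter activity, the baseline against which induction is defined. We calculate the ratio within each of the three experiments to show its spread, and state the distances used.

We report a threefold colibactin-dependent induction of the recA reporter, relative to the ΔclbN control, after 24 hours on M9 agar.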